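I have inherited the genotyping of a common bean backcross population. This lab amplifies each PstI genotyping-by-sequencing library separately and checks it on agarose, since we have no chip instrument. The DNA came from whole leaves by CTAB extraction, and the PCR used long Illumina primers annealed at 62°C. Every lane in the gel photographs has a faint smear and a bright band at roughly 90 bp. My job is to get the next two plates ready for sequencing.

My first thought is primer dimer, but a gel only tells me length. Being too short to hold two adapters and an insert does not rule out a plant template, because primers can copy DNA that was never ligated. In bean PstI libraries, a strong 90 bp band is probably amplified from mitochondrial DNA, which my CTAB extracts contain in many copies. Cutting it away afterward would leave it free to compete with the library throughout PCR.

I will set up a six-lane check, taking total, nuclear, chloroplast, mitochondrial and lambda DNA, plus water, through the existing protocol. A band in the lambda or water lane sends me to the reagents. A band in just the total and mitochondrial lanes points to mitochondria.

In that case, two changes matter most. First, I will suspend frozen, ground young leaf in 100 mM Tris-HCl at pH 8, 50 mM NaCl, 0.5% Triton X-100 and 1% beta-mercaptoethanol. The detergent opens the organelles, so after 10 minutes at 200 g I can pour off their DNA and extract from the nuclear pellet.

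Second, I will drop the 62°C step, once I have checked that our primers can anneal at 72°C. The program becomes 95°C for 2 minutes, about 24 cycles of 95°C for 20 seconds and 72°C for 20 seconds, and 72°C for 5 minutes. I want enough cycles for a usable yield without the smear sliding downward.

I will photograph the uncut libraries, looking for a weaker band and an intact smear, and only then pool and excise about 200 to 500 bp. A band around 125 to 130 bp would suggest real adapter dimer.

Partial primer annealing is only the inferred mechanism, and the product's structure is unknown. The evidence covers one species and library design, so new primers will mean running my six lanes again.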